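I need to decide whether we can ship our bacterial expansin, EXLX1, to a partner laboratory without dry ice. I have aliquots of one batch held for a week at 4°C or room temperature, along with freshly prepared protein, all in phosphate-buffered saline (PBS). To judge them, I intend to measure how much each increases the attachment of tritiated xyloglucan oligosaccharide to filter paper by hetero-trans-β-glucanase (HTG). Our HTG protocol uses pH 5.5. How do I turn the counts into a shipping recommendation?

First make sure the assay can distinguish working expansin from none. At pH 5.5, HTG's optimum, expansin gives little or no stimulation, so fresh and ruined aliquots could look alike and you might approve a damaging shipment.

1. Compare fresh expansin with PBS at pH 4.5, 5.5, 6 and 6.8, in triplicate. Phosphate shifts the pH, so adjust the succinate beforehand using a scaled-up mock mixture.
2. For each reaction, wet 20 mg of alkali-treated, washed paper with 20 µl of PBS, with or without 400–800 ng of expansin. Add 10 µl containing HTG, 1 kBq of oligosaccharide, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA). Always include BSA, because otherwise even inactive protein might raise counts by keeping HTG from becoming immobilised.
3. Incubate sealed for 24 hours at 22°C, within HTG's linear range, and stop with 30% formic acid.
4. Wash in 6 M NaOH for 12 hours at 20°C, then in 6 M NaOH for one hour at 100°C, using resistant vessels and face protection. Rinse overnight in running water and scintillation-count the paper.
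5. Subtract inactive-HTG blanks and calculate R = counts with expansin / counts with PBS. Choose the pH with the largest reproducible R and counts well above background. Expect 4.5 to be best, with moderate stimulation at 6 and 6.8.
6. Confirm that stimulation rises with dose, survives extra BSA and vanishes when soluble xyloglucan replaces paper. Expansin without HTG should give background.
7. At the chosen pH, run the stored aliquots beside a dose curve of fresh protein. Read each equivalent fresh dose from the curve, which need not be linear, and divide by the dose added.

Approve a shipping temperature only if that fraction, allowing for scatter, exceeds a threshold agreed beforehand. The evidence for this assay is limited and its use for stability needs validation, so check that it correctly measures known mixtures of fresh and deliberately inactivated expansin.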